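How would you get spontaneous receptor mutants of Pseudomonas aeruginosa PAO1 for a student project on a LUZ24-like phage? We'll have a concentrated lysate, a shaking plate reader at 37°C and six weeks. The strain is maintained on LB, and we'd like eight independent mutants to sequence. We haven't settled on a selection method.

Best answer: Any method will rely on ordinary cells being killed through a structure whose abundance can vary. If culture conditions keep it scarce, those cells live and hide the mutants. Defaulting to LB risks that: growing cells can have about a tenth as much of this phage's receptor, Psl, as in minimal medium, which probably explains failed selections. Results across labs are mixed, so check.

First find a medium in which the parent clears. Compare LB against MOPS with 20 mM acetate, calcium and iron, following 10⁵ CFU/mL for 24 hours with and without phage at an MOI of 1. If acetate wins, preculture in it to OD600 0.5, then shake 10⁴–10⁵ cells with 10⁸ PFU per 200 µL well for 36–48 hours. Streak survivors from independent cultures three times and confirm resistance, all on that medium.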